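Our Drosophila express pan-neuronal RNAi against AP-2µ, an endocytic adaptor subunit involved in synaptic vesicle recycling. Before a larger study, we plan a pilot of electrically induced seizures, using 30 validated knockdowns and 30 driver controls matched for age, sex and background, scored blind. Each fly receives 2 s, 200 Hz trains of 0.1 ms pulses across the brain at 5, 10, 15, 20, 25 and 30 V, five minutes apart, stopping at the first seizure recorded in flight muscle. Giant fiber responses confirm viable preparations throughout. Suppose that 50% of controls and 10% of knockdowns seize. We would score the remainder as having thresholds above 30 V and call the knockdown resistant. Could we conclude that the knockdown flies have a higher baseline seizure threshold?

Fifteen of thirty against three of thirty would be hard to put down to chance, and matching and blinding deal with the obvious biases. Treating the rest as above 30 V also sounds like ordinary censoring. But that assumes each step tests a fly in its original state, so let's look at what happens on the way up.

Each train is 400 pulses, and a fly reaching 30 V has already had five trains. Those can drive neurons hard without producing a recorded seizure, depleting vesicles and changing excitability. Five minutes might be enough recovery for controls, but you've knocked down part of the machinery that rebuilds vesicles. The knockdowns could start with a normal threshold, or even a somewhat lower one, and become progressively harder to seize because of the earlier trains. That could give exactly your 50% versus 10%.

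Do the giant fiber responses rule that out? They show that the preparation is alive and the pathway conducts. But that pathway has a large safety margin, so it can answer a test pulse while the central synapses needed to recruit a seizure remain depressed. Longer rests might help, although we don't know how long the knockdown needs. A fly's first train is the only one certain to be free of carryover.

Even then, transmission could run down within those two seconds, leaving a central seizure poorly reported by flight muscle. So removing the history would establish resistance to this stimulus at this readout, which is narrower than generally reduced excitability.

As it stands, then, you could conclude that knockdowns show fewer seizures under the ascending protocol, but not that their baseline threshold is higher. I'd run the pilot with one train per previously unstimulated fly, all at 30 V to preserve your numbers. If the difference persists, use separate flies at each voltage in the larger study to estimate the threshold shift.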